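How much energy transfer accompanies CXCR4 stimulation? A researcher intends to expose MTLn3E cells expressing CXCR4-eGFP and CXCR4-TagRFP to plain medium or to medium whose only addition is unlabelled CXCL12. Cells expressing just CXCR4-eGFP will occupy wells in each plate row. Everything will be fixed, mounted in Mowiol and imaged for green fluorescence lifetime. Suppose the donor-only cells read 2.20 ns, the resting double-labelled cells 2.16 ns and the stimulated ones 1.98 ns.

An excited fluorophore's lifetime is the reciprocal of the summed rates of all the routes by which it can lose its excitation. Opening another route must therefore shorten it.

First, let kr be the donor's rate of emission and kn its rate of non-radiative loss. Without an acceptor,

τD = 1/(kr + kn).

Second, place an acceptor within a few nanometres, allowing transfer at rate kt. Assuming the other rates stay the same,

τDA = 1/(kr + kn + kt).

Third, define efficiency as the share of excitations taking the new route:

E = kt/(kr + kn + kt).

The ratio τDA/τD is the share taking the original routes, so

E = 1 − τDA/τD.

Fourth, ask whether the measured decay represents the donor. This step can fail when a treatment contributes light. Dynasore treatment, for instance, adds green and red fluorescence to such fixed, mounted cells and drives the apparent lifetime down to about a third, which is why drugs need processed cell-free, untransfected and donor-only blanks. Here the only addition is unlabelled CXCL12. No drug is present to add light, and the measured lifetimes can go straight into the equation.

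Fifth, take τD from the donor-only wells in the same row, which allows for baseline drift across the plate. With the supposed values, resting cells give 1 − 2.16/2.20, or about 2%, and stimulated cells give 1 − 1.98/2.20, or 10%. These are apparent efficiencies across paired and unpaired donors, rather than percentages of receptors in dimers.

Last, repeat the calculation for each well and compare conditions across independent cultures. A shortening of about a tenth is the size expected from ligand-induced dimerisation in these cells. The researcher should use the standard calculation and read the shorter lifetime as FRET.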